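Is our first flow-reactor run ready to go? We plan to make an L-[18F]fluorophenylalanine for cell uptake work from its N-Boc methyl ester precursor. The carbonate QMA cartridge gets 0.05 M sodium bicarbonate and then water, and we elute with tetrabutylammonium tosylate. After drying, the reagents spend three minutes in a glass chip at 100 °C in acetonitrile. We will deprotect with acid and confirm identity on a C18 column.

**Best answer:** Look at what else can react while your fluoride does. A treatment chosen for one job acts on every susceptible group, and turns some of the wanted compound into a relative that passes routine checks. Plant biochemists meet this when mildly acidic extraction converts arogenate to phenylalanine, which they then credit to the plant.

Your susceptible spot is the alpha proton, and even a neutral salt displaces basic anions from that resin. Any D enantiomer formed would coelute on C18, so you would overestimate your L tracer and attribute a mixture's uptake to it.

I wouldn't run it yet. With tyrosine-type N-Boc methyl esters, the product is nearly racemic, and tosylate is hardly better than hydroxide. For your compound and chip that is a suspicion, which chiral HPLC of precursor and product should settle, provided that a racemic standard resolves. Drop the bicarbonate, which makes the eluate more basic, and rinse with water alone, 2 mL for a 46 mg cartridge. If much purity is lost, try an N-trityl tert-butyl ester before tuning elution, since protection appears to matter far more.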